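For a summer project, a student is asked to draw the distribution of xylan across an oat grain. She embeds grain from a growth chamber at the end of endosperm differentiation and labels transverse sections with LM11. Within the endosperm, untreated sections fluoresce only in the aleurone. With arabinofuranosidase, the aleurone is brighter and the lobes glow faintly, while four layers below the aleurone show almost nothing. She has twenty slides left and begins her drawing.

**1. May she draw the four layers as free of xylan?**

No. A brighter aleurone does not show that every tissue has become accessible. These layers in oat label strongly after NaOH, probably because their xylan carries acetyl groups, which arabinofuranosidase leaves in place.

**2. How should she use the remaining slides?**

She should swell the walls for 30 minutes with 2 M urea, wash, and run a small NaOH series at room temperature, starting from 0.1 M for 30–60 minutes. She then washes with PBS until neutral, blocks and repeats her LM11 incubation. The drawing should follow the mildest treatment beyond which labeling no longer improves, provided the sections remain whole. Adjacent enzyme and buffer controls, imaged identically, show what was hidden, and a xylanase digest after unmasking checks specificity.

**3. If the layers now fluoresce, what can she conclude?**

She can conclude that they contain previously masked xylan. She has neither measured its amount nor proved acetylation, since alkali also breaks ferulate esters and loosens walls. Such evidence is qualitative, and other stages or cereals need their own comparison.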